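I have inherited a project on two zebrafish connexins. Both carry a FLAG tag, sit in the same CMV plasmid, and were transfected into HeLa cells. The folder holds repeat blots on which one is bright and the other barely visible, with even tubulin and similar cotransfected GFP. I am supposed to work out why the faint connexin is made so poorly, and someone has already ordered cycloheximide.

Each band is the product of a coding sequence working together with the plasmid around it. The vector supplies the 5′ untranslated region (UTR), and a context that suits one insert may hold back its relative. My tubulin and GFP cannot detect that, and every repeat reproduces it.

So the cycloheximide can wait. I need a backbone that differs between promoter and start codon, and I need both connexins in it, since the bright one may rise too. I will leave their tags and Kozak sequences alone.

Then I will transfect all four constructs together, using two preparations of each, and dilute the lysates until every band is quantifiable. For each backbone I will calculate R = faint connexin / bright connexin from tubulin-normalized signals, and compare R across experiments.

If R shifts, relative expression depends on the vector. If it nears one, I have no inherently poor expresser to explain. If the gap holds, mRNA and turnover measurements become worthwhile. Evidence on how often backbones do this is thin, so I have to check my own pair.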